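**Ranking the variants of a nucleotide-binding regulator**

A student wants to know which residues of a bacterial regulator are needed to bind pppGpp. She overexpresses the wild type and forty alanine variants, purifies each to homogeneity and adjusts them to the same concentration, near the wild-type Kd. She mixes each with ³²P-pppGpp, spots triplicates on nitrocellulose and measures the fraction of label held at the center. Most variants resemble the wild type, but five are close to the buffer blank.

When a lysate library is searched for new pppGpp targets, GTP-binding proteins also capture the probe and can obscure selective binders. Such libraries should be screened in full both with and without 100 µM unlabeled GTP. Here, however, each reaction contains one purified protein, so no host proteins contribute background and a second pass has nothing to uncover. The ordinary comparison is right. Subtract the blank, compare each variant's mean fraction bound with the wild type's, and follow up the five weak variants with binding curves and a folding check.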